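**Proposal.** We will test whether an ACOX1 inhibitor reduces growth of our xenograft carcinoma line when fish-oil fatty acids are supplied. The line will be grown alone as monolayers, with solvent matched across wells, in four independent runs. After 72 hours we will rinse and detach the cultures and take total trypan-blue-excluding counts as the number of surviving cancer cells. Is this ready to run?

**Review.** Solvent toxicity is the obvious objection, but every well receives the same amount.

I looked harder at equating a total with one population, which inflates that population if anything else contributes. Soil surveys can overstate a grass's pathogens this way, by including a fungus that probably lives on nearby moss. In fish-oil-fed mice, likewise, ACOX1 inhibition can deplete cancer cells while fluid, necrosis and possibly stroma apparently sustain tumor size, so efficacy there rests on non-necrotic, pan-keratin-positive cells in whole sections.

That problem needs something else to enter the measurement, and these wells offer nothing. A line grown alone has no host stroma, fluid adds nothing to a cell count, and dead cells are rinsed off or take up the dye. The living cells counted are all carcinoma cells. Run it as proposed, and compare the counts directly.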